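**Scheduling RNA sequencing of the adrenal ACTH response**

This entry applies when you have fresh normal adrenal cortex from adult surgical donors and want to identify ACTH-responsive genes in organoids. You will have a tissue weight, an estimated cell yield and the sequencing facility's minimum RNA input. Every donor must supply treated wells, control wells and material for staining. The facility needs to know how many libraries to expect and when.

The usual approach is to embed cells in Matrigel and keep passaging until there are enough. With adult adrenal cortex, that can leave too little to sequence, because embedded cells grow adherently and most are lost when split. They form organoids by self-assembly, which gel probably restricts. Base your booking on suspension culture instead.

1. **Budget for three passages at most.** Expansion then slows greatly, although organoids may look unchanged for months. Start more wells if you need more RNA.
2. **Prevent attachment.** Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then give two PBS rinses.
3. **Release the cells.** Incubate minced cortex with collagenase I (1,000 U/mL, 37°C, 30 minutes), quench in 10% serum and remove fragments with a 70 µm strainer.
4. **Make the medium.** Combine advanced DMEM/F-12, B27, GlutaMAX, HEPES, antimicrobials, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM), Y-27632 (5 µM) and R-spondin1 (500 ng/mL). Initial growth requires WNT3A (200 ng/mL) and EGF (50 ng/mL). Add FGF2 (50 ng/mL), FGF7 (25 ng/mL) and FGF10 (100 ng/mL) to preserve structure.
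5. **Seed roughly 30,000 cells per well without matrix.** This leaves them free to assemble within the first week. Cells spreading on the bottom point to poor coating.
6. **Feed every third day.** Keep the floating aggregates, since they are your sample.
7. **Forecast each donor's yield.** Divide recovered cells by seeded cells at every passage to set splits and harvest dates. Book only the treated and control pairs that this yield supports.
8. **Verify before sequencing.** Look for abundant lipid droplets, predominant NR5A1 and CYP11B1, little SULT2A1, almost no CHGA and ACTH-stimulated cortisol. Your gene list will describe mainly fasciculata-like cells.

Experience with this method is limited to one laboratory. Try any alternative matrix on spare cells and compare recovery after passaging before committing a donor.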